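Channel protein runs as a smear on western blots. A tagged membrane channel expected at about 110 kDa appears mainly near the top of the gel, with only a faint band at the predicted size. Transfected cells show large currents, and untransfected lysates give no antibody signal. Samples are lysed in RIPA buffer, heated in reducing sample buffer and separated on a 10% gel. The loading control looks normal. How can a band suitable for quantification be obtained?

The channel is most likely aggregating when heated, so stop heating the samples. Multipass membrane proteins often clump in hot SDS and barely enter the gel, while soluble loading controls run normally.

Split a fresh lysate in sample buffer containing 2% SDS and 50 to 100 mM DTT (final concentrations). Compare 30 minutes at room temperature, 30 minutes at 37 °C and your usual heating, loading 10 to 20 µg per lane. Signal moving from the top to around 110 kDa confirms the cause. Previously boiled samples rarely recover.

If the smear persists, consider these in order:

- Solubilisation may be poor. Extract in 1% dodecyl maltoside with protease inhibitors for an hour at 4 °C, spin at 16,000 g for 15 minutes, and check the pellet for losses. For stubborn aggregates, add 6 to 8 M urea to the sample buffer and keep it at room temperature.
- Overexpression may be producing misfolded or ubiquitinated protein. Large currents don't exclude this, since they need relatively few channels. Try a quarter of the DNA and harvest at 24 hours.
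- Disulfides may be forming during lysis. Add 10 to 20 mM N-ethylmaleimide to the lysis buffer and use fresh DTT in the sample buffer.
- Glycosylation may contribute, although it usually gives a broad band nearer the predicted size. PNGase F should sharpen it, but skip the kit's boiling step.

A 7.5% or gradient gel will also help, as will cold overnight wet transfer at about 30 V with 10% methanol.

For quantification, run a dilution series to find the linear range and normalise to total protein. If mature and immature bands resolve, sum them for total expression. Avoid measuring the faint band while most of the signal remains above it, because the aggregated fraction varies between samples. If it never resolves, your clean untransfected control makes a dot blot a reasonable fallback for total channel.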